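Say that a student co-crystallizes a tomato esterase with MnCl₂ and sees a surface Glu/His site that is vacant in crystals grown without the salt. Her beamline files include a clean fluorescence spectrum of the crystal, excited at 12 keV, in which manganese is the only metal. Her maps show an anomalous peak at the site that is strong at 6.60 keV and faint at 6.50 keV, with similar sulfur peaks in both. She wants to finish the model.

She should model the ion as manganese and refine it with the data she has.

**1. When would confirming manganese at its own edge leave the assignment incomplete?**

It would be incomplete if fluorescence showed zinc or another metal, or if nobody had looked. A site that fills only with manganese salt can also contain zinc that was not added. Any other detected metal would then call for data on both sides of its edge.

**2. Which fact makes the ordinary assignment right here?**

Her spectrum shows manganese alone. A 12 keV beam lies well above the zinc edge, near 9.66 keV, so it would have excited zinc in the crystal. There is no second metal to pursue.

**3. What places manganese at this particular site, and how should she finish?**

The site's peak jumps between 6.50 and 6.60 keV, which ties manganese to that position. She should refine the ion's occupancy and B factor, review its coordination geometry as usual, and report a manganese site.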